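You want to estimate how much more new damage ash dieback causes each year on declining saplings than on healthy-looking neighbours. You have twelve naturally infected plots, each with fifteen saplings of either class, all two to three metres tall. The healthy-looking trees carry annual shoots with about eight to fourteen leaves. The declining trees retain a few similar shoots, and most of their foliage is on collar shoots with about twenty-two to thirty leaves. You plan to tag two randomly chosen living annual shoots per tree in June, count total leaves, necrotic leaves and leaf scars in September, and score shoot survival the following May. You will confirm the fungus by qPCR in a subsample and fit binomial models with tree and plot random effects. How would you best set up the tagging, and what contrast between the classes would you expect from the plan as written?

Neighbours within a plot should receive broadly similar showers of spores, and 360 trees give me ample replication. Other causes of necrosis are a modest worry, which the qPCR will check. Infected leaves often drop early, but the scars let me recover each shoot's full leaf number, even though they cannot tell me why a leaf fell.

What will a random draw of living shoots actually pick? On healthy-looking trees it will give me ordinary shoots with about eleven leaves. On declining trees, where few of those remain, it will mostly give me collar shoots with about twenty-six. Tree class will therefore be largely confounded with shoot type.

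Knowing that the samples differ does not tell me which way the error runs, and for that I rely on what has been found experimentally about such regrowth. Despite their susceptible hosts and extra foliage, very vigorous collar shoots, with more than about twenty leaves, tend to stay largely free of necrosis and survive to spring. This is an unexplained tendency resting on limited observation, so it is worth verifying on my own trees.

I would tag at random within shoot type, taking two ordinary branch shoots on every sapling and two additional collar shoots on each declining one. The ordinary shoots would provide the main comparison. I would report the collar shoots as a separate class, plotting both outcomes against leaf count and origin within plots to see whether they really fare better.

Among ordinary shoots, that experimental evidence leads me to expect similar leaf necrosis but something like fourfold odds of death on declining trees. With the plan as written, lightly damaged collar shoots would probably hide much of that gap, and could make the declining saplings look the healthier class.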